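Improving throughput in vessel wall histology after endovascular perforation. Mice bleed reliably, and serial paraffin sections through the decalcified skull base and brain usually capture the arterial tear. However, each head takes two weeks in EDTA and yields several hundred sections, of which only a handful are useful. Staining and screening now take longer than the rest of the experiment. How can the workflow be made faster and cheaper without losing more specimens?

Trim each head to a small block around the perforation, then stain only enough sections to locate the tear. Keep the brain attached to the bone, since separating them can pull away the plug.

1. After 24 to 48 hours of fixation, remove the jaw, calvaria and dorsal brain. Use a fine saw to cut a 4 to 5 mm coronal slab from just ahead of the optic chiasm to just behind the pituitary, including the carotid canal, and ink the perforated side.
2. Decalcify in at least 20 volumes of 10 to 14% EDTA, pH 7.4, at 37°C with agitation and daily changes. Expect roughly three to seven days, testing an offcut with a needle.
3. Embed consistently and trim quickly from the back, checking unstained sections until the carotid canal approaches.
4. Collect every 5 µm section from the canal through the carotid bifurcation and adjoining arteries, storing the ribbons in order. The tear often seems to lie just inside the skull, especially in C57Bl/6 mice, so check your existing slides before narrowing this range.
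5. Stain every tenth with H&E or quick toluidine blue. Mount and stain the neighbors wherever you see a wall gap or adherent thrombus, and halve the interval if nothing appears.

Try this on two or three heads first. Because the intervening sections are saved, a missed tear remains recoverable.

If you only need morphology, 5 to 10% formic acid decalcifies these blocks in a day or two, but can compromise immunostaining and RNA work.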